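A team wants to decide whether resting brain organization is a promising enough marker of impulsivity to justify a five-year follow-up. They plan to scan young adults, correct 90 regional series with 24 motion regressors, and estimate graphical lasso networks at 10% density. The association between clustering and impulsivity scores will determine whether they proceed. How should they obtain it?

**What could mislead them?**

In such data, global metrics correlate with head motion at approximately 5–25% density. If impulsive people move more, movement could supply the apparent marker.

**What should they change?**

They should regress the whole-brain mean from every series before fitting, which weakens those correlations. Appending it as another series leaves them intact.

**What should guide the follow-up?**

Reduced motion dependence doesn't establish accuracy, so they should report clustering's associations with impulsivity and mean framewise displacement, with and without regression. They should commit only after seeing whether the marker holds in both versions.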